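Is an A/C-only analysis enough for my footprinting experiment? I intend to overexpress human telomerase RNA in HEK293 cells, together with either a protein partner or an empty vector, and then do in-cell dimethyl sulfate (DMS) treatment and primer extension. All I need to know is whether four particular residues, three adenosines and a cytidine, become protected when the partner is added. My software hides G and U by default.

Yes, it is enough. That default becomes a problem when you want a full profile or need to explain a uridine band. In this system, reproducible U stops often coincide with pseudouridines, so hiding them loses a clue and reading them as odd folding can mislead. Results differ between labs, and anyone making a claim about those bands should check their own RNA with the carbodiimide CMCT, using no-CMCT and unmodified transcript controls.

Your question is confined to four A and C residues, and their bands are all still there after masking. You can do the ordinary analysis.

1. Prepare DMS-treated and untreated cells for both the partner and the empty vector. The untreated samples show where reverse transcriptase stops on its own.
2. Keep the DMS dose and exposure time identical, and modify lightly enough that plenty of full-length product remains. Otherwise, a difference in treatment could pass for protection.
3. Extend a primer that resolves all four positions, and run a sequencing ladder alongside. The stop normally falls one nucleotide before the modified base, so allow for that when assigning bands.
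4. Quantify unsaturated bands, normalize for the total signal in each lane, and subtract the matching untreated value.
5. For each residue, divide the empty-vector reactivity by the reactivity with the partner. The residue must be clearly reactive with the empty vector for that ratio to be useful.
6. Repeat for at least three independent experiments. A consistent ratio of 1.5 or more is a workable cutoff for protection.

Protection does not prove that the protein touches the base, since binding can also change the RNA's fold. Leave the software setting as it is, and report which of the four residues become less reactive with the partner.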